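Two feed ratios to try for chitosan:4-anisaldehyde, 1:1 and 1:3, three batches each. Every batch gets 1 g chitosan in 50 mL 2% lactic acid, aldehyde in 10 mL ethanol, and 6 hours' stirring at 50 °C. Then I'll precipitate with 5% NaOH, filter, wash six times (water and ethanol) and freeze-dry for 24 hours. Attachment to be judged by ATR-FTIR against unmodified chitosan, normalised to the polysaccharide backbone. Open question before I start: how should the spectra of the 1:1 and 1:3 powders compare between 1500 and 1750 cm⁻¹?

Your comparison assumes that both powders wash equally clean, although the 1:3 batches carry much more unreacted aldehyde. Retained anisaldehyde would inflate the aromatic bands without being attached. It dissolves readily in ethanol, though, so six washes should leave little, and its carbonyl near 1680–1700 cm⁻¹ would expose any substantial residue.

Lactate could also add absorption near 1580 cm⁻¹ that untreated chitosan lacks, but NaOH and washing should remove nearly all of it. The alkali also favours imine formation, which is limited in the acidic mixture.

Normalisation won't cancel perfectly, because the anisyl group absorbs near 1030 and 1160 cm⁻¹, within the backbone region. This compresses the difference between powders but shouldn't reverse it. The band near 1070 cm⁻¹ is a safer reference.

Expect both powders to show an imine band around 1635–1645 cm⁻¹, overlapping residual amide I, and aromatic bands near 1605 and 1510 cm⁻¹. These should be stronger at 1:3, by well under threefold, since the reaction is reversible and the amines are finite. The amine bend near 1590 cm⁻¹ should weaken, although the aromatic band will mask this. Use 1510 cm⁻¹ for the cleanest ranking, with the imine band and absent aldehyde carbonyl supporting attachment.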